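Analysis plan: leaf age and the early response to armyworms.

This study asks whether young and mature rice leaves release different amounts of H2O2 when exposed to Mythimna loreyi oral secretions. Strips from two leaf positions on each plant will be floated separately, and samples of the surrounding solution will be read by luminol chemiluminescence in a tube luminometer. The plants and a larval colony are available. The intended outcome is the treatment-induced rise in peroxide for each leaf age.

The primary comparison will use dialyzed secretions. Crude material dims the luminol reaction at dilutions as great as 1:500, so both leaf ages could appear unresponsive while producing peroxide. We will not substitute heating or filtration, which are unlikely to remove a small inhibitor, or extra dilution, which also reduces the stimulus.

**Preparation.** Late-instar larvae will feed on rice for at least three days before collection. We will reserve some crude secretion, centrifuge the remainder at 14,000 × g for 10 minutes at 4°C, and record the supernatant volume. This will be dialyzed unheated across a 3.5 kDa membrane overnight, against a large excess of cold water changed several times. We will measure the retained volume and store aliquots at −80°C. The spin, schedule and storage conditions are working defaults.

**Acceptance.** Water, crude secretion and dialyzed secretion will be tested at working strength without tissue, each with and without 2 µM H2O2, and read after five minutes.

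Recovery = (spiked sample − unspiked sample) / (spiked water − unspiked water).

If the dialyzed batch falls well below one, we will extend dialysis and make standards in that preparation. We will also confirm that it still stimulates leaf tissue.

**Treatment.** Rested strips will receive water or the retained fraction at 1:100 final. The volume added will be (assay volume / 100) × (recovered volume / starting volume). Readings will be taken before addition and about one, three and five hours afterward.

**Analysis.** We will convert readings with an H2O2 standard curve, subtract baseline, and subtract the corresponding change in water controls. Leaf ages will be compared within plants across the time course.

**Scope.** Conclusions will concern the high-molecular-weight fraction, because fatty acid conjugates and short peptides may be lost. The inhibitor is unidentified, so any change of larval diet will prompt a new recovery check.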